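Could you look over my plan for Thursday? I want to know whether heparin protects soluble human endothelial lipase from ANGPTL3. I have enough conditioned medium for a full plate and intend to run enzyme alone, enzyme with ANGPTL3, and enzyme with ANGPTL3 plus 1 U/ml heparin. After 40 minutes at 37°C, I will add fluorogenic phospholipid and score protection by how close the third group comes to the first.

Add a fourth group containing enzyme and heparin alone, warmed for the same 40 minutes. That dose can shorten the enzyme's half-life by roughly 40% even while blocking ANGPTL3. Fully protected samples could therefore show only half the untreated activity, which you would misread as continuing inhibition.

Calculate inhibition in heparin as 1 − (rate with heparin and ANGPTL3 / rate with heparin alone). A value near zero means protection, provided ANGPTL3 inhibits in your heparin-free pair. Evidence for the faster decay is limited, so follow both ANGPTL3-free groups over time to check it.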